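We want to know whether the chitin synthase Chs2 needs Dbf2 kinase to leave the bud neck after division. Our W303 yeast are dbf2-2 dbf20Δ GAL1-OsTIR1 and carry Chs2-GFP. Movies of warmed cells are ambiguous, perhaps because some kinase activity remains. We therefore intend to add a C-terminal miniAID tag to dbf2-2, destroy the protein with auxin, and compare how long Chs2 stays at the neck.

Those movies require a living strain, so derive its requirements first. Let A be the activity of Dbf2-2, f the fraction left by tagging, and T the minimum for survival. Dbf20 contributes nothing, so growth requires fA > T.

The mutation has already lowered A. With either one or three miniAID repeats, fA falls below T even without galactose or auxin. Shortening the tag therefore fails, and you must lower T. Dbf2 promotes Cdc14 release from the nucleolus, and dominant CDC14-TAB6-1 eases that requirement. The bypass is partial, so degradation still stops proliferation.

1. Introduce CDC14-TAB6-1 and confirm it by sequencing.
2. Then add 3×miniAID-kanMX, select on YPD with G418 at 25°C, and verify that the dbf2-2 mutations remain.
3. At 30°C, confirm that growth fails only with galactose plus auxin.
4. Choose the imaging window from a western blot time course.

Cdc14 also influences Chs2, so film untagged bypass cells under identical conditions, checking that neck residence remains measurable. Align cells by stage, since depleted cells can still rebud.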